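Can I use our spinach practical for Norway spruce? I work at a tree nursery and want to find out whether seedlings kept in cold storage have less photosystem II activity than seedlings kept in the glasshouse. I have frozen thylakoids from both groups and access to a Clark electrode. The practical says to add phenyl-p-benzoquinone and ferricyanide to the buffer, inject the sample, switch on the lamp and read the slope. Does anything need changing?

Yes, you should remove the oxygen first. Spruce thylakoids consume oxygen in the light, which hides production. In pine, this uptake persists despite your two acceptors and grows with cold acclimation, so your stored seedlings could look worse than they are. Subtracting a dark slope cannot fix a reaction driven by light.

Bubble nitrogen through the buffer and acceptors in the closed, calibrated chamber until the signal is zero. Inject the thylakoids in the dark and continue bubbling for roughly ten seconds, until the oxygen they carried in has gone too. Shut off the gas, seal without bubbles and immediately give 60 seconds of light. Do this for both groups, and report the early linear rate and one-minute yield as net values.

Support for purging comes from limited work on Scots pine, so test your own material by running duplicate aliquots in air. Lower or falling traces there mean oxygen is interfering. Spruce thylakoids can also stick to the electrode membrane. If that spoils your readings, you may need membrane-inlet mass spectrometry with H₂¹⁸O.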